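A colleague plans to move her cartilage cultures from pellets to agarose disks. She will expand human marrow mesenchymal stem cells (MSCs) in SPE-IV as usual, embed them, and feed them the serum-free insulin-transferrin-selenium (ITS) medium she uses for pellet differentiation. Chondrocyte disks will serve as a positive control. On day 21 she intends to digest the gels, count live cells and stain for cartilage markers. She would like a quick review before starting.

The medium needs one change before she casts anything. SPE-IV-expanded marrow MSCs differentiate as pellets in serum-free ITS chondrogenic medium, yet they die in that medium when dispersed in agarose. Her control may offer no warning, because chondrocytes appear to survive there.

She should include 5% SPE-IV from the moment of embedding. With it, viability is good at day 10 and the cells can still differentiate. The revised procedure is as follows.

1. Make the induction medium from high-glucose DMEM, adding 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Suspend first-passage MSCs in 2% low-melting agarose at 9 million cells/mL.
3. Cast 100 µL disks and put them directly into the supplemented medium once they set.
4. Feed daily for the first three days, and every two to four days after that, always with the same formulation.
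5. Assess survival by live/dead staining of intact disks on day 10.
6. Recover cells from the remaining gels on day 21 and stain for cartilage-specific procollagen IIB.

Most of the live cells she recovers should contain that marker. She should not expect extracellular type II collagen in the gel, so her evidence of differentiation must come from the cells themselves.

Her proposed survival count also needs revising. Even with the supplement, she can expect about half of the cells released on day 21 to be dead. That could reflect either the release procedure or late death in culture, and how well viability holds after day 10 is not established. If she wants a final survival reading, she should save undigested disks for it.

The plan can go ahead with 5% SPE-IV in every feed and survival scored in whole gels.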